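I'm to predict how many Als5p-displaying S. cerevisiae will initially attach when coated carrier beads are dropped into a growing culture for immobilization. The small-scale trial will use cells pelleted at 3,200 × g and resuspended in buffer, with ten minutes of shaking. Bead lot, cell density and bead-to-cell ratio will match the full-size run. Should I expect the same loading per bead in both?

Bead capacity is the obvious concern, but the lot and ratio are identical. The cells' histories differ, though: only the trial cells are processed first. Cells don't stay unchanged while being processed, so numbers from prepared samples may not transfer to undisturbed ones. I remember that young neurons dye-filled in brain slices can show fewer synaptic spines than those fixed in the whole brain, possibly because preparation makes spines pull back.

My trial is the slice, and the culture is the intact brain. Because force activates Als5p, I'd expect the trial to overpromise, leaving our carriers underloaded at first.

Pelleting once, even with gentle resuspension, can raise initial adhesion around 1.7-fold. That figure rests on narrow evidence, so I won't just divide by it. I'll grow both cultures in the same buffered medium and add beads to 1 mL samples taken directly from the trial flask. Any buffer exchange stays out until a mock transfer in culture medium matches cells that have never been spun.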